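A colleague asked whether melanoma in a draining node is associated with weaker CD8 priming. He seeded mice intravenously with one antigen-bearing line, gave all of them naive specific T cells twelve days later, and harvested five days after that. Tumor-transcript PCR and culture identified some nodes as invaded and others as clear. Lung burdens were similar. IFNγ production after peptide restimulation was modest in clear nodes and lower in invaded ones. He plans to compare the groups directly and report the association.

His comparison is appropriate. Trouble arises when the clear nodes come from mice given T cells a day after tumor injection, while the invaded nodes come from much later transfers. The early response is probably boosted by dying injected cells, so the loss of that boost can be mistaken for an effect of invasion. Here every mouse received T cells on day 12 and was harvested after the same interval. Time since injection cannot explain the difference.

He should proceed as planned. For each mouse, he should calculate the percentage of donor CD8 cells making IFNγ, plot those values by node status, and estimate the group difference with a confidence interval. Node status should follow a PCR threshold set from unchallenged animals, supported by his cultures.

The wording should remain that invasion at harvest is associated with lower IFNγ. This does not imply that clear nodes prime fully, or that invasion causes the reduction. Reports from other groups are inconsistent, so he should check that the association recurs in his next cohort.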